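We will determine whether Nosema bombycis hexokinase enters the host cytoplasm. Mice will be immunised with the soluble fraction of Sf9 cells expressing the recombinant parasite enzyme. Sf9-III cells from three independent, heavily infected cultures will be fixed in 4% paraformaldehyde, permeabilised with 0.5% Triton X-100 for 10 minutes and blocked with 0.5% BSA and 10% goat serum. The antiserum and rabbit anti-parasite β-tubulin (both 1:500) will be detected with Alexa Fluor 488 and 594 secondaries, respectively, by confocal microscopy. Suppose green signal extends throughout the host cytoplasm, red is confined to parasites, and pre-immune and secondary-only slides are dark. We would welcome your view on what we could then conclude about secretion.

Let's start with what green reports, which is any bound mouse antibody. We immunised with the whole soluble fraction of Sf9 cells, so the mice saw a great many foreign insect proteins alongside the parasite enzyme. We then apply that serum to essentially the same cells. Cross-reaction with host hexokinase is a minor worry beside the antibodies raised directly against host cytosol, which are almost certain to be present and could easily stain at 1:500.

Now let's imagine that nothing is secreted. We would still expect green throughout the cytoplasm. The pre-immune slide would be dark because it predates those antibodies, and the secondary-only slide would be dark too. Tubulin would stay within the parasites, which argues against gross rupture but says nothing about the mouse serum's specificity. We get exactly the proposed picture.

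So we couldn't conclude that hexokinase is secreted. We should stain uninfected Sf9-III cells, expecting them to be green too. Then we should raise antibody against purified enzyme, or adsorb this serum against Sf9 lysate and affinity-purify it. Cytoplasmic staining that appears only in infected cells and is competed away by purified hexokinase would support secretion.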